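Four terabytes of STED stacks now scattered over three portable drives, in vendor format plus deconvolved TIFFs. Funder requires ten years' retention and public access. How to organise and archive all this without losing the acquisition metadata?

I'd put one master copy on backed-up institutional storage and deposit the public copy in the BioImage Archive, which is free, takes large imaging datasets and provides a permanent accession. Contact them and your library early about transfer, release dates and funder requirements.

First copy all three drives unchanged, verifying SHA-256 checksums before removing duplicates. Organise by project, experiment date and sample, with separate raw and processed folders. Avoid renaming files within multi-file datasets, as this can break their links.

Keep the vendor files read-only, since they hold the fullest metadata. Make open copies as OME-TIFF using Bio-Formats, or OME-Zarr for very large stacks. Test a few first, because STED depletion power and gating often don't survive conversion, and export the original metadata as text alongside.

Maintain a CSV with one row per stack, covering sample, labels, voxel size, STED settings, checksum and corresponding deconvolved file. Save the deconvolution software version, PSF and parameters too, as TIFFs rarely retain them. The REMBI guidelines are a useful checklist.

Budget roughly 8 TB per copy, keep a second off-site or on tape, and verify checksums annually. Add a README, a CC0 or CC BY licence and a long-term contact, and only retire the portable drives after a successful test restore.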